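To a bioinformatician, it seems safe to assume that an important gene regulator will stand out in a tissue-wide search for variants that disrupt its DNA docking sites. Often it won't. If it operates in only one kind of cell, irrelevant sites from the others overwhelm the evidence, until the search is narrowed.

A plant chemist might feel just as safe combining melon sprouts picked at the same visible stage. Yet quick and slow developers differ chemically, for reasons nobody knows, and salt may boost a compound in only one group. A mixed harvest makes that boost look modest.

In each case, the responders have been counted together with bystanders. Cell biologists face the same choice about what to count.

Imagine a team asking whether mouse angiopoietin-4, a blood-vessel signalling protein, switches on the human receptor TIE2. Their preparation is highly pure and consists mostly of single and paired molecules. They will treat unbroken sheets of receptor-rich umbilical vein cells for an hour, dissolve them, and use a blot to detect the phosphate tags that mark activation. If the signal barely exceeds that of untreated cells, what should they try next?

Dissolving the sheet makes a mixed harvest of its receptors. Here the responders and bystanders share a cell: weak, poorly clustered angiopoietins can activate small patches of TIE2 where neighbours meet, leaving most of it untouched. That probably accounts for their faint blots, and higher doses may not cure the problem. The team could wrongly decide that the mouse protein cannot work on human cells.

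Their next step should be microscopy. They should stain intact sheets with two antibodies, one for all TIE2 and one for its phosphorylated form, then trace several hundred cell borders per condition without looking at the phosphate signal. Dividing phosphorylated by total signal, after subtracting background, corrects for receptor simply collecting there. With buffer alone and the strong activator angiopoietin-1 as controls, a rise over buffer that holds across three independent experiments would identify the protein as a weak activator at junctions.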